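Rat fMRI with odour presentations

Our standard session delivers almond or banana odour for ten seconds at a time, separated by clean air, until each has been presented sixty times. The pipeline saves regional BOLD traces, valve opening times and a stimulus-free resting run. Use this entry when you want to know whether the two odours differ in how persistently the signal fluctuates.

The usual baseline is the complete run, but concatenating short excerpts tends to inflate the Hurst exponent towards segmented rest, mimicking an odour effect.

1. Concatenate each odour's ten-second excerpts chronologically, because one is too short to fit.
2. Assemble equally many shuffled ten-second rest excerpts, so the reference is also cut.
3. Fit detrended fluctuation slopes over identical small scales, because range affects the exponent.
4. Contrast odours and rest regionally, because global means mask effects.
5. Record the shift from the complete run, because it is not established in rats.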